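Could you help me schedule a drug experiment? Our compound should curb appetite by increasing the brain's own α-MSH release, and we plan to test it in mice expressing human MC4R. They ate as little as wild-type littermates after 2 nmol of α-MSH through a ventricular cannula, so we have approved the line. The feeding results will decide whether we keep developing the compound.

Feeding suppression plateaus at high agonist doses, so your mice could match at 2 nmol yet barely respond to the α-MSH your compound releases. You might discard a useful drug.

First find the smallest α-MSH dose that consistently works in wild-type littermates. Then run both genotypes with vehicle, that dose and fivefold more. Try 40 and 200 pmol, treating both as provisional until your pilot confirms them. Test the genotype-by-dose interaction. If knock-ins fall short only at the lower dose, they are less sensitive and could understate your compound's effect.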